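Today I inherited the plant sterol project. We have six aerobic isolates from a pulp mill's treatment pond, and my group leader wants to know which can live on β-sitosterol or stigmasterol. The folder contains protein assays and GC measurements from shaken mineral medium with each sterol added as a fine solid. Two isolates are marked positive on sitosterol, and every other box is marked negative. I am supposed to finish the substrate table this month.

What do those negatives actually tell me? They all come from one way of presenting the sterol, so I cannot yet separate inability from unsuitable delivery. I am tempted to trust the stigmasterol negatives for the two sitosterol growers, but success on one steroid does not establish delivery of another. Looking up solubilities will not help either, since they do not predict which strain needs which carrier.

That leaves ten pairs to repeat, each with methyl-β-cyclodextrin and separately with tyloxapol, to complete the set of three conditions. Choosing one carrier would halve my glassware, but I would miss any isolate that responds only to the other.

First I will check carrier tolerance on something each isolate already eats. I will aim for 1% cyclodextrin and 0.1% tyloxapol, with 0.5 mM sterol.

Every condition gets its own inoculated sterol-free control and uninoculated sterol control. My growth figure will be protein with sterol minus protein without. My removal figure will be 1 − (sterol in culture ÷ sterol in uninoculated control). I must extract whole cultures, so that sterol stuck to cells is counted, and inspect any new peaks.

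Pairs that remain negative go into another round with an additional growth substrate, again with no carrier and with each carrier. I will not drop any on the strength of genome predictions.

The table needs more than ticks. Beside the conditions, I will enter growth on sterol alone, complete removal without demonstrated growth on it, or transformation with metabolite buildup. Only net growth plus removal without extra substrate answers my group leader's question with a yes, though one reproducible condition will do. Where nothing happens, I will write "not detected under the conditions tried."

I am borrowing from limited experience with actinobacteria on cholesterol and testosterone, so perhaps none of these boxes will change. Some isolates may simply lack the enzymes. The repeats will show whether delivery matters here.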